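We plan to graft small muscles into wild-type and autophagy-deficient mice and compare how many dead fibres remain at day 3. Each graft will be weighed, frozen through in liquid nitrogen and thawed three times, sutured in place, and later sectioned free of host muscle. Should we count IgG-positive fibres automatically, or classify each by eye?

You would be letting one stain stand for death in an altered animal, where a marker may pick up cells it normally misses. After cardiotoxin, autophagy-deficient muscle can contain many normal-looking fibres that take up IgG and internalise dystrophin but apparently recover. Those need scoring as leaky, with a later check on their fate.

That overcount requires living fibres with permeable membranes, however. Your freezing cycles kill the graft's fibres before implantation, and the host's fibres won't be in the section. There are no survivors to mistake for dead.

Use the automatic count, once you have confirmed that host IgG reaches the centre of these small grafts by day 3 in both groups. Outline fibres with laminin, threshold the IgG signal, and report the positive fibres per whole graft section for each mouse.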